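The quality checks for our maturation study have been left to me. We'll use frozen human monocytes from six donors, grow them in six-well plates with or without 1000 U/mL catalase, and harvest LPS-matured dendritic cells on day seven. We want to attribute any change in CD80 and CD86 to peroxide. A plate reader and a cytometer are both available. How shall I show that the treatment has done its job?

There are two places I could look, and a whole week separates the first dose from the measurement. A system that keeps losing a substance may compensate, so a reading taken at the source mixes the removal with the response to it. A cellular dye would give me that mixture. I might reject working catalase because the cells failed to dim, while a medium assay alone might persuade me that they were depleted.

For this protocol, what little is known says that the cells actually brighten while medium H₂O₂ drops by roughly a third. They probably make more oxidant, and that could be what lowers the markers.

So Amplex UltraRed with peroxidase, on supernatant, will be my treatment check. CellROX on the same wells will be a separate outcome, expressed per donor as a treated/untreated ratio of background-subtracted medians. For attribution, I'll split both arms between vehicle and about 20 nM MitoQ, adjusted to lower the signal without harming viability. Rescue of CD86 would point to too much internal oxidant, and a further fall to too little.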